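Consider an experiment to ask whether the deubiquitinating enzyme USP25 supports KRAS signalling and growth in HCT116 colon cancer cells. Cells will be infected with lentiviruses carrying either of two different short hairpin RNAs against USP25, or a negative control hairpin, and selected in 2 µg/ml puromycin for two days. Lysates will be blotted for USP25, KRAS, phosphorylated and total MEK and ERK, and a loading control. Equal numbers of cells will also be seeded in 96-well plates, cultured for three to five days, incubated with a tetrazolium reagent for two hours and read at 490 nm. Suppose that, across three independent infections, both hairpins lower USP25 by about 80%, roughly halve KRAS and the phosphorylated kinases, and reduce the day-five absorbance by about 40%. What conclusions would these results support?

Hairpin knockdown with puromycin selection was developed for readily infected, dividing cells with working RNA interference, and HCT116 cells fit that description. Hairpins can still silence unintended genes or cause toxicity. To explain these results, however, two different sequences would each have to lower KRAS, MEK and ERK phosphorylation, and growth by similar amounts, while the control did not. Shared infection and selection stress is covered by that control, and coincident off-target effects are unlikely. Rescue with hairpin-resistant USP25 would strengthen the case further.

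Tetrazolium assays were developed on proliferating cultures and assume similar reducing activity per cell. Lower KRAS signalling could decrease that activity, but explaining the whole result would require a 40% metabolic drop with unchanged cell number. In a KRAS-mutant line that uses this pathway to proliferate, fewer cells is much the likelier main cause. Crowding of controls by day five would tend to understate the difference.

The results therefore support the conclusion that USP25 helps maintain KRAS protein levels, MEK–ERK signalling and growth in HCT116 cells. They do not establish that USP25 directly deubiquitinates KRAS, that KRAS loss accounts for the entire growth defect, or whether that defect reflects slower division or more death.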